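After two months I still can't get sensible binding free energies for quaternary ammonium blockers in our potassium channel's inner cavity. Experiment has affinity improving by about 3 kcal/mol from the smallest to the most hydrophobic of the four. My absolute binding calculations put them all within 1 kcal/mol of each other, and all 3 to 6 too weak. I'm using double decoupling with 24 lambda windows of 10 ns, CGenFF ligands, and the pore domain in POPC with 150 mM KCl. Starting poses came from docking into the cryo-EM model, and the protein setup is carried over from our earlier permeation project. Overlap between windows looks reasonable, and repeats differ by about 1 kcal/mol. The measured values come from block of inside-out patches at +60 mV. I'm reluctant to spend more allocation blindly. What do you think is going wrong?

My first suspect is the ion configuration inherited from the permeation project. A K+ left in the cavity, or a heavily loaded filter with S4 occupied, would repel all four cations and weaken their binding. That could explain the offset, but the missing trend probably needs a second cause, most likely cavity hydration or conformation.

Before running anything, inspect the existing trajectories. Count cavity and filter ions in each window, and check the inputs for leftover applied fields, backbone restraints or modified ion interactions. Remove any cavity K+ and compare filter loadings with S4 occupied and vacant, keeping occupancy consistent across lambda.

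Next, plot cavity water count against lambda and time. Water must replace the disappearing ligand, and slow exchange can bias every repeat alike despite good overlap. Drift or dependence on starting hydration calls for lambda replica exchange, longer windows or grand canonical water moves.

Then consider the structure. Hydrophobic blockers gain affinity by packing against the cavity wall, and a pore held wide open for permeation may not offer those contacts. Even with side chains free, backbone restraints can keep a hydrophobic cavity too wet by stopping the inner helices from moving together. If you find any, release them and run the empty pore for at least 200 ns, until water count and helix spacing settle, checking that it still represents the state your blockers bind. Run the smallest and most hydrophobic blockers for three unrestrained 100 ns replicas each. If the cavity tightens or the chains find new contacts, restart from those poses.

Check the bookkeeping too. Restraint, standard state and net charge corrections can shift all four by several kcal/mol, and charge artefacts are awkward in membranes, so a coalchemical counterion is useful. Your +60 mV contributes at most about 1.4 kcal/mol per effective charge moved across the field, so it is unlikely to explain the whole gap.

I would spend the next allocation on one relative calculation between the two extreme blockers in the corrected system, since charge errors largely cancel. If that recovers about 3 kcal/mol, anchor the series with one absolute calculation. If it stays flat, try another channel conformation, then revisit the ligand parameters.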